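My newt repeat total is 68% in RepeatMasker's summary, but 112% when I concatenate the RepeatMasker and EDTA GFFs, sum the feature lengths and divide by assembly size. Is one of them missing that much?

No, the 112% comes from double counting. Both programs annotate largely the same repeats, so concatenating their GFFs counts those bases twice. EDTA's file also overlaps itself, because an intact LTR element is listed as a parent repeat region along with its component features. RepeatMasker's summary counts each base once, and 68% is plausible for a newt.

To get the combined figure, convert both GFFs to BED (subtracting one from the starts), concatenate them, sort with sort -k1,1 -k2,2n and run bedtools merge. Then sum end minus start and divide by assembly size. Check first that the sequence names match, since EDTA can shorten them, and use the same denominator throughout, as RepeatMasker's -excln option leaves out runs of Ns.

The result should be at least about 68%, and any excess is what EDTA adds. To see where they disagree, merge each file separately and run bedtools subtract in both directions. It's worth checking EDTA's own total in its TEanno.sum file too, because your numbers imply that it contributes only about 44% or less. Make sure you used the full TEanno.gff3 from a finished run. If you did, see which classes make up the RepeatMasker-only portion, as EDTA can undercall LINEs and isn't aimed at simple repeats or satellites.

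RepeatMasker can miss long satellite arrays too, since its tandem search targets short units. If this is a long-read assembly, run Tandem Repeats Finder on a copy with the interspersed repeats hardmasked, and merge in any hits before reporting a total.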